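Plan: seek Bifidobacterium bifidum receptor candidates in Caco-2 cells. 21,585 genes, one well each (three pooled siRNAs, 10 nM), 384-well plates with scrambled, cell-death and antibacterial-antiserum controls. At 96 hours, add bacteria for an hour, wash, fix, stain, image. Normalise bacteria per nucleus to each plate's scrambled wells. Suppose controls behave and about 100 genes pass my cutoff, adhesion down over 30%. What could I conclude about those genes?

Your siRNAs do more than silence their intended targets. Each can also repress many transcripts through its short seed sequence, and pooling three at 10 nM reduces this without removing it. With one pool per gene, you cannot separate the two effects. Scrambled wells account for the transfection reagent and their own sequence, while the death and antiserum controls show that delivery works and reduced adhesion is detectable. None tests whether a particular hit is specific.

Handling adds variation too. Washing removes cells as well as loose bacteria, exposed plastic can retain bacteria, and a nuclear stain counts cells without measuring their available surface. Uneven washing or altered growth can therefore change bacteria per nucleus with no receptor involved. Your 100 hits are only 0.46% of the wells. As a rough calculation, normally distributed noise with a standard deviation of 11 to 12% would put that many beyond a 30% drop even if no gene mattered. That scatter is entirely plausible for a washed adhesion assay with well-behaved controls, so chance and off-target silencing could account for most of your list.

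You could conclude only that these 100 pools each gave a low reading once. Some may mark real adhesion genes, but many, probably most, will not validate, and no individual gene is yet shown to affect adhesion, let alone encode a receptor. Check the images, cell counts, plate positions and expression in your Caco-2 cells, then retest in fresh wells. Repeating the same pool addresses chance but reproduces its off-target effects, so require at least two independent siRNAs with confirmed knockdown, followed by knockout or rescue with a resistant construct. Survivors that encode surface proteins would then merit blocking and direct binding tests as receptor candidates.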